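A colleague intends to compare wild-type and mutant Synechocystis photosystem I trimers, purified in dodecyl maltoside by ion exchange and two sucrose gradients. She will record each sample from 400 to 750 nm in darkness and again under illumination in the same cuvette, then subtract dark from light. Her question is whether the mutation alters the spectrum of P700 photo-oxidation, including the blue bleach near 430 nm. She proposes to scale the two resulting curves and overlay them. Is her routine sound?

Yes. The familiar difficulty with these preparations arises when one sample's ordinary absorption spectrum is subtracted from another's. They can hold unequal amounts of loosely bound carotenoid, and an excess in the wild type puts a dip at 350–520 nm that looks like an effect of the mutation.

Her subtraction, however, is made within a single cuvette. Each sample contains the same loose carotenoid in the dark and in the light, and that pigment takes no part in P700 oxidation. Its absorption cancels before the strains are ever compared. This holds whether the amounts differ through chance carryover or through a real difference between the strains.

She can follow the usual procedure:

1. Dilute both preparations to the same chlorophyll concentration in the same detergent-containing buffer, so that they absorb the exciting light similarly.
2. Add the same amount of sodium ascorbate to each, and leave them in darkness until P700 is reduced. This gives both a defined starting state.
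3. Record the dark spectrum from 400 to 750 nm with a weak measuring beam.
4. Leaving the cuvette in place, illuminate it to oxidize P700, and record the spectrum with the detector shielded from the exciting light.
5. Subtract the dark spectrum from the illuminated one. Let the sample recover in darkness, repeat the cycle, and average the differences to reduce noise.
6. Scale each averaged curve to its main bleach near 700 nm, so that the comparison concerns shape and does not depend on how many centers were oxidized.
7. Overlay the curves and compare the positions, widths and relative depths of their bands.

She should use the trimers as they come off the second gradient and interpret the whole overlay, including the 430 nm bleach, as a comparison of the two complexes' light-induced changes.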